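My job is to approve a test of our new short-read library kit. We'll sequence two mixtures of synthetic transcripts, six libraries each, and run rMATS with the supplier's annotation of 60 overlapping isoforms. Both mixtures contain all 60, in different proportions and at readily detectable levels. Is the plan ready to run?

Candidates taken from a ready-made list always make me wary, because entries missing from the sample can score, probably on reads from similar entries. In rMATS, unexpressed isoforms add event templates and lengthen the significant list with real and nonexistent events alike. A tight P cutoff doesn't clear out all the false ones, which is why both paths usually need verifying.

But that requires an annotated isoform to be absent, and here the annotation and the tubes hold the same 60. Every annotated path belongs to a molecule that we put in.

I'll approve it as written. We'll use the supplier's file and our normal threshold, and compare the estimated inclusion changes with the mixing ratios.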